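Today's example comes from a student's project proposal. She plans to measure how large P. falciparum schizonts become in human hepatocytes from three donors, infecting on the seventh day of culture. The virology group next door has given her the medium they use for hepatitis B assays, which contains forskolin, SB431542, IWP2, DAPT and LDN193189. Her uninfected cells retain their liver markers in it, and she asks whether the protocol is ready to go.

What catches a malaria specialist's eye is that all her reasons for trusting this medium come from liver markers and a virus. She has no schizont measurements. For her parasite, she should expect it to do no better than plain B27 medium, and probably worse in both number and size.

Now, three of those five compounds help when given alone. How can the whole disappoint? We don't know. The cocktail produces a transcriptional state unlike that of fresh hepatocytes, and forskolin might oppose IWP2 by stimulating Wnt through cAMP. Remember that you cannot predict a mixture from its ingredients or from the host's differentiation.

So she should begin again with serum-free Williams' E and B27, which keeps cells permissive about a week longer than conventional serum medium. Then she adds one thing. Her question concerns size, so I would choose IWP2 at 0.5 µM, which also increases DNA content and MSP1. For counts and MSP1, she would take SB431542 at 10 µM, and for counts and size, DAPT at 5 µM.

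She starts the day after plating, changes the medium daily, and puts the additive back after the three-hour inoculation. Switching to serum medium then would forfeit the IWP2 effect.

Suppose she still wants a mixture. Within each donor, using the same sporozoites, it must win twice, once against the base and once against its best ingredient.

She images on days five and seven, since day three is too soon. She keeps counts, HSP70 area, DAPI and MSP1 as separate scores, and checks host nuclei for cell loss. She needs about 100 schizonts per well and medians from at least three independent experiments. To check Wnt dependence, she includes 3 µM CHIR99021, expecting smaller day-five schizonts in unchanged numbers.

Direct drug effects on the parasite remain possible, and the case against the cocktail is modest, so her borrowed medium deserves a few wells too.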